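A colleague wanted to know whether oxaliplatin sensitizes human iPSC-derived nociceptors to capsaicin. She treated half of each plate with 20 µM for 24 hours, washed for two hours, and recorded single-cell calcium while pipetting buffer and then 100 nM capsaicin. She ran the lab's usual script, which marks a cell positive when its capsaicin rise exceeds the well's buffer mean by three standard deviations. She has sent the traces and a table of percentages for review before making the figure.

The percentages should be recalculated before anyone interprets them. The script assumes that buffer evokes only noise, but this oxaliplatin exposure can leave nociceptors responsive to pipetting even after washout. When about one cell in ten reacts, mean + 3 SD is roughly as large as the reaction itself. Treated wells then face a much harder test, and true sensitization can appear as no change or a decrease.

The essential correction is to stop the cutoff from rising beyond the noise range.

1. Plot buffer amplitudes and the existing cutoffs by treatment. Look for a tail of large responses and raised cutoffs in oxaliplatin wells.
2. Verify matched pipetting, constant acquisition settings, and recovery before capsaicin. Define ΔF as the smoothed peak within about 35 seconds of addition minus the preceding 10-second baseline.
3. Combine untreated buffer data across experiments. Select one ceiling, C, above their noise and below clear capsaicin responses, and fix it before comparing percentages. Another microscope's value will not transfer.
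4. Recalculate each well's cutoff from all its cells as **min(buffer mean + 3 SD, C)**.
5. Count capsaicin ΔF values above that cutoff.
6. Add a separate panel showing the percentage of cells with buffer ΔF above C. Mechanical sensitivity is a treatment effect worth reporting.

The corrected count may include cells that reacted to the delivery of capsaicin. She should repeat the comparison among buffer-negative cells, acknowledging that selection, and confirm with a TRPV1 antagonist. Parallel wells with carbamazepine may suppress mechanical responses while sparing capsaicin responses, and lowering oxaliplatin to 5 µM may also help.

Evidence for this formula is limited to one culture system, so she should show that the conclusion holds across reasonable ceilings. Technically noisy wells can give false positives once capped, and heavy overlap between noise and real responses would rule the approach out.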